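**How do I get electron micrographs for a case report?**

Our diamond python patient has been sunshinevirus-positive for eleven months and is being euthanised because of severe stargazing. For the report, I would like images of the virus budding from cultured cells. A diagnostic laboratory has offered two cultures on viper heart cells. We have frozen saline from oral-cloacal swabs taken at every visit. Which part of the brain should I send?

**Best answer**

Your images depend on getting a positive culture, and brain is a poor bet after so long. Lesions can be striking without yielding virus, possibly because some damage is immune-mediated. Use the brain for your histology figure.

Your best material is probably already in the freezer. These snakes shed for months, and repeated sampling lets you pick a good day. Compare all the swabs by qPCR and send the one with the most viral RNA. Include the old ones, as late loads are often lower. There is no established cutoff for success.

Ask the laboratory to vortex and clarify it, filter it at 0.45 µm, and use medium with antibacterials and antifungals. Spend the other culture on a clarified homogenate of liver and kidney together. With weekly passage, watch for syncytia and confirm by supernatant qPCR, using uninfected controls, before booking the microscope.

This advice rests on few animals, so save spare swab fluid. State the source in your caption, since a swab isolate does not locate virus in the brain.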